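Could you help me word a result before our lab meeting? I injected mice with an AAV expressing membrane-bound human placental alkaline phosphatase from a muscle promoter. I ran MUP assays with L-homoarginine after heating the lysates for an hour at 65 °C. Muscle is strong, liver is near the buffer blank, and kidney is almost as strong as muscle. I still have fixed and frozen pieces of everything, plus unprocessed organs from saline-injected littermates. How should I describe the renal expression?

Hold off on calling it expression. Mouse kidney has phosphatase activity of its own that can survive both your heating step and your inhibitor, and a buffer blank cannot reveal it. That is the probable explanation, although the evidence is too sparse to supply a typical value.

1. Start with the saline littermates. Assay organs from several of them beside your treated samples, under identical conditions.

2. Convert slopes to enzyme amounts with placental phosphatase standards and divide by protein content. Subtract the saline mean from the treated mean, organ by organ, and put a confidence interval on each difference.

3. Stain fixed kidney from both groups, whole and sectioned, using treated muscle as the positive control. You can also test frozen kidney for reporter mRNA.

4. Describe renal expression only if treated kidneys exceed saline kidneys and staining or mRNA agrees. If the groups are similarly high and nothing stains, drop kidney from the specificity comparison and state the reason. Weak expression could still be hidden.

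For the meeting, say: "Kidney is unresolved pending controls, because endogenous activity can persist in this assay."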